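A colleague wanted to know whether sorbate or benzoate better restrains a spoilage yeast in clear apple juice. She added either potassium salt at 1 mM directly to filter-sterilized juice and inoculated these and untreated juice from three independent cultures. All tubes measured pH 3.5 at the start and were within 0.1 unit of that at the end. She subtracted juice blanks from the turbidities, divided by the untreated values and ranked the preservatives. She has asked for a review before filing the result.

Turbidity measured with an organic acid reflects both the acid and the medium around it. This causes trouble when an experimenter adds strong buffer, which may do nothing alone yet intensify or reverse the acid's apparent effect, possibly through high ionic strength. Such an assay needs repeating without the buffer and across several concentrations of it.

Here the preservatives went straight into juice. There is no added buffer to interact with them, and the juice's own acids and minerals belong to the product she wants to protect. Each salt contributes only about 0.001 M to ionic strength. Her pH readings also show that the treatments stayed comparable during growth.

Her analysis is appropriate, and extra buffer or salt controls would not help answer her question. She should keep the blank-corrected ratio of treated to untreated turbidity, with the lower ratio marking the stronger preservative, and show the spread among cultures so that readers can judge the difference. The result can be filed as a comparison at 1 mM for this yeast, juice and incubation time.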